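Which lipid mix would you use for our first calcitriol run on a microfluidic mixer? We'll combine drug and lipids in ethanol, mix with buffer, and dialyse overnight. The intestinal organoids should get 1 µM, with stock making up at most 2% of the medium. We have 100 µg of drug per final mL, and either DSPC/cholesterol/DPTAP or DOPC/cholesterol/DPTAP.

Ingredients that start in one solution need not finish in one particle. As a structure assembles, it can leave out molecules that fit badly, and the next purification removes them. The choice of building material can therefore set the highest dose available.

You need a stock of at least 50 µM from a possible 240 µM, so just over a fifth of the calcitriol must survive dialysis. DSPC is the riskier material, probably because its straight saturated chains leave few gaps. If it behaves as it does in films, your organoids could get no more than about 0.1 µM.

With film hydration, extrusion and dialysis, cholesterol-containing DSPC liposomes keep around 2% of calcitriol, whether positive or negative, while DOPC ones keep around 60%. A mixer may give different figures, but that gap is good reason to begin with DOPC. Don't judge success by size or zeta potential, which can be alike at both loadings. Collect samples at the mixer outlet and after dialysis, quantify drug and lipid by reversed-phase chromatography, and proceed once the final stock measures at least 50 µM.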